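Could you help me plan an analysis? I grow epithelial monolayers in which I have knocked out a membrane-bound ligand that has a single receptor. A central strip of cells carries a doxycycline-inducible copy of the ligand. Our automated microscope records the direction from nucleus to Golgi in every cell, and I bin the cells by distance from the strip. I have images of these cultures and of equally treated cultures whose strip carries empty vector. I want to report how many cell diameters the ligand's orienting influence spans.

First induce the same construct in a strip within receptor-knockout monolayers, and give those cultures their own empty-vector baseline. Overexpression may disturb distant cells even when the ligand has nothing to bind, so your present comparison could exaggerate the span.

At each distance, calculate (construct − empty vector) in the ligand knockout, then subtract (construct − empty vector) in the receptor knockout. Estimate confidence intervals across independent cultures. Report the farthest distance with a clear excess in the expected direction, provided nearer cells respond too. This assumes that overexpression has similar side effects in both lines.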